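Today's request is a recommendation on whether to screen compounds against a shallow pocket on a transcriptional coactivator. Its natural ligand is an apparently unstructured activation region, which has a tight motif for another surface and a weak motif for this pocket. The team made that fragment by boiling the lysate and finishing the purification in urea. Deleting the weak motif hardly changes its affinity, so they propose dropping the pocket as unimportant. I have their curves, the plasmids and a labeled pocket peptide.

The decision rests on whether their fragment could use both motifs at once. A disorder prediction doesn't exclude local structure that lines them up, and that structure might not recover from boiling and urea. The anchor would still bind, and deleting an already disengaged motif would cost little. I need native protein and a direct reading of the pocket.

First I'll remake the fragment, the weak-motif deletion and a dead-anchor mutant by cold lysozyme lysis. My nickel buffers will be 50 mM phosphate at pH 8 with 300 mM NaCl, plus imidazole at 10 mM to lyse, 20 mM to wash and 250 mM to elute. Nothing gets heat or denaturant, even in storage.

Next I'll measure overall affinities without washing, which would unfairly penalize complexes that dissociate quickly.

Then comes the deciding experiment, competition polarization. I need the labeled peptide's Kd for each coactivator batch. If it's around 10 µM, I can use 1 µM peptide with 4 µM coactivator and titrate in fragment. Calling those totals L, P and C, and bound peptide B, I get free coactivator from R = Kd × B/(L − B) and bound fragment from X = P − B − R. I then fit the competition constant, Kc = R × (C − X)/X.

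If native Kc approaches the overall dissociation constant and the deletion now weakens binding, the pocket stays on our list. If native material also competes poorly and shrugs off the deletion, the team's argument holds.

I'll run their stock alongside and check its intact mass, in case a terminal motif was lost. A selective loss of competition would fit mispositioned motifs, whereas having less active protein should weaken everything similarly. There is little precedent here, and the structural explanation is an inference, so my recommendation waits for these measurements.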